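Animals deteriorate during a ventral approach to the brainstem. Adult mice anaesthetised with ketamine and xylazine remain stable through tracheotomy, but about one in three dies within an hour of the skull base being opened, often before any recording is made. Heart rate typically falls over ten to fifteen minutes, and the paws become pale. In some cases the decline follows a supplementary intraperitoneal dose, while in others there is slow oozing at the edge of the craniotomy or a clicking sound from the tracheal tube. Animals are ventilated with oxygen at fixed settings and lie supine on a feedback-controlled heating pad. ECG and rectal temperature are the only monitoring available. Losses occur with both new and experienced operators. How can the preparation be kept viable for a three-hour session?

The likeliest cause is cumulative xylazine depression of the circulation, compounded by blood loss and a partly blocked airway. Induce with about 100 mg/kg ketamine and 10 mg/kg xylazine, then supplement with ketamine alone at 25 to 35 mg/kg, guided by toe pinch. If losses continue, switch to isoflurane at about 1 to 1.5%, starting lower after injectables and allowing for its effect on auditory responses.

Treat oozing seriously, since 0.2 ml is over a tenth of a mouse's blood volume. Keep the opening small, avoid the basilar artery and lateral sinuses, and apply bone wax or gelatin sponge immediately. Give 0.5 ml warm saline subcutaneously beforehand, then 0.2 ml hourly.

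Clicking usually means secretions. Clear the tube with fine tubing, keep a spare ready and humidify the oxygen. Atropine at 0.05 mg/kg subcutaneously reduces secretions and vagal slowing. Ventilate by weight, at about 8 ml/kg, 130 to 150 breaths per minute and 2 cm of water end-expiratory pressure.

Log heart rate against doses and bleeding, and act on a sustained 15% fall. Check chest movement first, as poor excursion indicates the airway. Slowing after a dose implicates anaesthetic, while pallor with oozing calls for haemostasis and fluid. Atipamezole at 1 mg/kg can reverse xylazine, but also removes its analgesia, so have replacement anaesthesia running first.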